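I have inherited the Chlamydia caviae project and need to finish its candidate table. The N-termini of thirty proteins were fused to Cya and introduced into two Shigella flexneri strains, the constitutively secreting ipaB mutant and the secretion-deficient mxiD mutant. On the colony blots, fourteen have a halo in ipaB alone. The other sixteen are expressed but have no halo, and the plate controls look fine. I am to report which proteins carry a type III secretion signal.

I cannot call those sixteen negative, because colonies miss real signals. Among strong candidates, most halo-negative fusions may be secreted. I will grow all sixteen in liquid in both strains, separate exponential cultures, concentrate the supernatants about 25-fold, and immunoblot both fractions for Cya. Each time, cAMP receptor protein must stay in the pellet and IpaD must reach the ipaB supernatant. I will correct for concentration and require a clear share outside the cells in ipaB only, judged beside known secreted and non-secreted fusions. A trace of an abundant fusion will not count.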